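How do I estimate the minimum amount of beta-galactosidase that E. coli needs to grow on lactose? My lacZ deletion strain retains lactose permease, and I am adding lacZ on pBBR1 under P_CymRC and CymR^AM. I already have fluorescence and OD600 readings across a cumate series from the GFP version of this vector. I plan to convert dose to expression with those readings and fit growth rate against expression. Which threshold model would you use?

No model can locate the threshold if uninduced cells already exceed it. Your repressor makes that more likely, because its S110G and A171V changes increase basal expression and narrow the adjustable range on pBBR1. Before fitting, revert both positions to Ser110 and Ala171 within the codon-optimized gene, keep P_CymRC, and redo your calibration beside the old vector. Then blot uninduced cells and measure their LacZ activity against the enzyme-free strain, as GFP can miss meaningful expression. If they still grow on lactose, try a single chromosomal copy and measure again.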